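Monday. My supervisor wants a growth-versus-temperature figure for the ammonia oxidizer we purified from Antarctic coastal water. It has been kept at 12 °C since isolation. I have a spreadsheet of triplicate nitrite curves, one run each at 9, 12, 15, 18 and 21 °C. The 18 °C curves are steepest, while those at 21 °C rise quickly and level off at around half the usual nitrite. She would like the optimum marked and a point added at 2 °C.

It is tempting to put an arrow over 18 °C. But our 20% inoculum allows just log2(5), or 2.3, doublings per passage, so I only know that the cells tolerate it briefly. The low plateau at 21 °C already suggests inhibition, and 18 °C could be heading the same way more slowly.

What I need is a lineage at each temperature. I'll run triplicates at 15, 18 and 21 °C beside a 12 °C control, moving 20% into fresh medium whenever nitrite reaches 650 µM. Three passages is my minimum, because a drop in the second need not be the last. For every bottle I'll note final nitrite and the exponential-phase slope of ln(nitrite), then graph both by passage.

Anything steadily losing ground to the control gets labeled transient, and anything unclear gets another round. The arrow goes over the quickest survivor. Little is known about how common this behavior is, so that could still be 18 °C.

The 2 °C bottles and their blanks go in now. I must warn her that they could take a year or longer.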